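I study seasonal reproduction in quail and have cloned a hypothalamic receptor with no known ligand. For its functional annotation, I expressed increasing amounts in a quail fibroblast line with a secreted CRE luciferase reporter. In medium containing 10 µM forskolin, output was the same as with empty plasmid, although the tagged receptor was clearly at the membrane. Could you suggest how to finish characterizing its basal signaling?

So far you have shown no net effect in one medium. A receptor pushing cyclase up through Gs and down through Gi could produce that result at any expression level.

Establish your fibroblasts' own forskolin curve, because concentrations from human cells may not transfer. Most importantly, redo the DNA series with none, a submaximal amount and a high amount, expressing output relative to equally treated empty plasmid. Gs is easiest to see at the bottom and Gi at the top. A switch in direction suggests both, although support for this pattern is sparse and needs checking in your cells.

For that check, apply pertussis toxin at the middle level and look for stimulation once Gi/o is uncoupled. It leaves Gz intact. Then look for suppression without Gαs/olf, borrowing a knockout HEK293 line and its parent if necessary. Make sure forskolin and known constitutive receptors give the expected responses, and follow up with dissociation BRET.

Annotate constitutive Gs and Gi activity as undetectable only if nothing moves anywhere. Signaling in the hypothalamus itself will need separate evidence.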